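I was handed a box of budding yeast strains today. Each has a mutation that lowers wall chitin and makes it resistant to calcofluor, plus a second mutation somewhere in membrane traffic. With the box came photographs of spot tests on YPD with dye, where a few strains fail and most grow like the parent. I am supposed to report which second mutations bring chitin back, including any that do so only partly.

These growth patterns arise because calcofluor binds chitin and inhibits cells that have enough of it. A partly restored strain can remain below that threshold on YPD at 50 µg/mL, so I cannot trust the negatives. Doubling the dose is tempting, but then other trafficking defects can cause sensitivity without extra chitin.

I will therefore change the medium to synthetic complete, where cells reportedly make more chitin, and stay at 50 µg/mL. The dye would precipitate without buffer, so each liter gets 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, after sterilization and before the dye.

Support for this is slim, and backgrounds differ. My pilot must find the lowest dose that inhibits the weak suppressor chs6Δ apl6Δ relative to chs6Δ and leaves my nonspecific control, chs6Δ apl1Δ, growing.

Then I can spot tenfold dilutions with and without dye, adding wild type and chs6Δ apl2Δ, and look after two and three days at 30°C. Anything reproducibly more dye-sensitive than its parent goes on to a chitin assay, as do the doubtful negatives.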